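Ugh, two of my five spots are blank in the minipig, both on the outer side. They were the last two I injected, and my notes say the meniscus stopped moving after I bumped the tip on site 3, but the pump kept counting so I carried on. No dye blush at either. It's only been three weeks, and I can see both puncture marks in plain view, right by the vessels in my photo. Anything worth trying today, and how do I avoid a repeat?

Those two sites almost certainly got little or no virus. The bump probably blocked or damaged the tip, and the still meniscus and missing blush both say that nothing came out. The pump only counts plunger travel.

Today, take one longer exposure at each puncture, focusing down through the injection depth and comparing with uninjected cortex. Three weeks is early enough for weak expression to improve, but with the other three showing, I wouldn't count on it. Collect your data from those, and check site 3 carefully, as it may have had a partial dose. If you need the outer coverage, and your protocol allows it, reinject with a fresh pipette and allow another three to four weeks. Antibodies from the first dose may reduce expression, so three good sites may be the better bargain.

Next time, mark the meniscus and confirm that it moves by the expected amount at every site. After any bump or stall, stop the pump, withdraw, inspect the tip and expel a small test droplet away from the brain. Replace the pipette if it fails, because forcing a blockage can release a sudden bolus. Keep a spare ready, check for a droplet between sites, and inject your most important locations first.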